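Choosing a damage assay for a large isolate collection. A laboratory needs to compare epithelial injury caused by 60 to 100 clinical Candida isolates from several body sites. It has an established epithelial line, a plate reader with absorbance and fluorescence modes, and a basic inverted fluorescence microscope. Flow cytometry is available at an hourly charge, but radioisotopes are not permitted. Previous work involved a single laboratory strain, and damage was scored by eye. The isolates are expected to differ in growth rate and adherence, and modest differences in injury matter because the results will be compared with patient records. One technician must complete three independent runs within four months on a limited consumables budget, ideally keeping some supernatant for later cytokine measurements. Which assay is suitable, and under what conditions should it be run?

I'd use an LDH release assay in 96-well plates, since it is cheap, quantitative and leaves supernatant for cytokines.

Infect confluent monolayers in triplicate with washed, counted yeast in 200 µL of serum-free, phenol red-free RPMI-1640 for 24 hours at 37°C in 5% CO2. In serum-free DMEM, vaginal isolates often filament poorly and can look harmless even when a laboratory strain works. Isolates from other sites may differ, so first pilot both media at MOIs of 0.01, 0.1 and 1 on a few per site. Check for hyphae and choose conditions that put isolates reproducibly above background without saturation.

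Include your laboratory strain, medium blanks, uninfected cells and Triton lysis controls on every plate, and randomise isolate positions between runs. Spin the supernatants, assay 50 µL fresh within the linear range, and freeze the rest at -80°C.

Measure growth and adherence separately to help interpret differences. Propidium iodide imaging is useful for confirming selected isolates, but avoid MTT and resazurin, which Candida also reduces.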